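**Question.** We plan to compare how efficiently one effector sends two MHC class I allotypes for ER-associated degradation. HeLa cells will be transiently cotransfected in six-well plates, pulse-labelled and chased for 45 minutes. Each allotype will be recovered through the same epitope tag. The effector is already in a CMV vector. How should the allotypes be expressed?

**Model answer.** HeLa's own class I might seem to confuse the measurement, but it lacks the tag used for recovery.

The real issue is comparing variants at an artificial abundance, since surplus copies can obscure their differences. Likewise, a mouse transcription factor missing a domain can accumulate and apparently offset part of its own defect. Here, surplus class I could make a sensitive allotype look as durable as a resistant one.

Under CMV, class I can remain largely stable despite binding abundant effector, probably because the cell's degradation machinery is saturated. Express both allotypes from the weaker SFFV U3 promoter. Titrate each from 50 to 500 ng per well with total DNA constant, and take the lowest matched level that is reliably quantifiable. Only afterwards titrate the effector, since too much can destroy even a resistant allotype.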